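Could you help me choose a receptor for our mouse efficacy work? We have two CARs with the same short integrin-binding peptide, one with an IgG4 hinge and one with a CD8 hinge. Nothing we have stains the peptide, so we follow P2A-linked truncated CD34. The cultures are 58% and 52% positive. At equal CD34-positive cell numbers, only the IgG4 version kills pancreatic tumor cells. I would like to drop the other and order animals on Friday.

Before dropping it, find out whether those cells contain the CAR. CD34 can accumulate while the receptor from the same transcript is nearly absent, even in just one of two similar constructs. That would look exactly like an inferior hinge.

Lyse about five million washed cells from each culture and from donor-matched untransduced cells. Run equal protein on a reducing gel and blot for the cytoplasmic region of CD3ζ, with GAPDH in a separate species and channel. Endogenous CD3ζ runs near 16 kDa. The CAR is a heavier band, roughly 0.11 kDa per residue plus glycosylation. Divide its unsaturated signal by GAPDH and then by the CD34-positive fraction.

Similar values support your choice, although they do not prove surface display. If the CD8-hinge band is faint or missing while endogenous CD3ζ is clear, your killing assay cannot rank the hinges. Sequence that plasmid and test it without the CD34 cassette. If expression and killing return, compare both designs marker-free, verifying expression in each. Choose your animal candidate from that comparison.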